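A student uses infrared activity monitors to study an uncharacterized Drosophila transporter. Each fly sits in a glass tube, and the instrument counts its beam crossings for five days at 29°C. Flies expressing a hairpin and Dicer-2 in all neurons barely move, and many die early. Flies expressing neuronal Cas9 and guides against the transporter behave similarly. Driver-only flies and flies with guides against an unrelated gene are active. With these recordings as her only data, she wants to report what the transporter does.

**1. Do the recordings show that movement requires the transporter?**

No. A monitor records low counts for almost any sick fly, so two reagents with separate side effects can give matching traces. Warmth and Dicer-2 increase the risk of RNAi artifacts, and the healthy guide control says nothing about where her own guides cut. She can report that the reagents reduced activity and that a requirement is unconfirmed.

**2. Which experiment would decide the matter?**

She should make two independent germline alleles, confirm by sequencing that each removes essential coding sequence and shifts the frame, and record trans-heterozygotes beside matched controls at 29°C. If these nulls are also inactive, she can claim a requirement, ideally after rescuing them with a transgene.

**3. What should she do if the nulls are active?**

She should express each reagent in both null and wild-type flies and compare each group with its reagent-free siblings. If nulls cope through genetic compensation, they should be protected. If they still become inactive with no functional transporter to lose, the effect is an artifact. Clearing or faulting the hairpin says nothing about the guides.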